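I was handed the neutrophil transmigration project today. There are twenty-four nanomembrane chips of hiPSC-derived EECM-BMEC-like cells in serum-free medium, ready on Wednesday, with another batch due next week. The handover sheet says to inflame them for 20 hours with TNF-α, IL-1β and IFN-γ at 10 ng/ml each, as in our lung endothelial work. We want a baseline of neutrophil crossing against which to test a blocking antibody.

An antibody test means little unless the neutrophils have a continuous layer to cross. These cells can start disappearing at 50 to 100 pg/ml of each cytokine, so the inherited dose would probably leave me studying bare membrane. Even 25 pg/ml usually disrupts the barrier, whereas 1 pg/ml can already increase crossing substantially.

I will therefore spend Wednesday's batch on 0, 1, 10, 25, 50 and 100 pg/ml, with four chips each, all dosed apically for 20 hours. I need my own series because the expected thresholds have not been established across lines.

Before any assay, I will scan each whole membrane live under phase contrast and log gaps as smaller or larger than a cell. Ruined chips stay in my tally, or I would understate the injury. A covered membrane can still leak, so an hour of lucifer yellow passage comes next. Last, I will count nuclei and divide ICAM-1 intensity by that of the same day's controls.

Next week's chips get a dose that activates with coverage preserved and little leak. I expect about 10 pg/ml, a thousandth of what the sheet says.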